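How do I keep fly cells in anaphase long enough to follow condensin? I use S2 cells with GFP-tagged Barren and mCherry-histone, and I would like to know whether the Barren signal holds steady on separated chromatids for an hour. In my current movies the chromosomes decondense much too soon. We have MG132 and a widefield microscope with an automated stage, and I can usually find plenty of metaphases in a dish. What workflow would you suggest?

Most people would wait for the sisters to split and then squirt in the MG132. That works in human U2OS or RPE1 cells, but yours would finish mitosis anyway, because S2 cells take around 30–60 minutes to respond. You cannot spot an anaphase coming that early, so let the stage track a crowd.

Mark plenty of metaphases before adding anything, with no preference for imminent dividers. Image them once, add MG132 to 20 µM, and start a timer. Leave the drug in and cycle through every position about every five minutes for at least an hour. **Your keepers are the cells that enter anaphase when the timer reads about 30–60 minutes.** They have destroyed enough securin to separate but should retain cyclin B. Expect earlier cells to exit and the remainder mostly to stay in metaphase.

Reserve at least two hours after dosing. The window has little data behind it and no known yield, so check in your first run that the keepers stay separated and condensed long after controls exit. Compare Barren with untreated anaphases too, since Cdk1 stays on in arrested cells.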